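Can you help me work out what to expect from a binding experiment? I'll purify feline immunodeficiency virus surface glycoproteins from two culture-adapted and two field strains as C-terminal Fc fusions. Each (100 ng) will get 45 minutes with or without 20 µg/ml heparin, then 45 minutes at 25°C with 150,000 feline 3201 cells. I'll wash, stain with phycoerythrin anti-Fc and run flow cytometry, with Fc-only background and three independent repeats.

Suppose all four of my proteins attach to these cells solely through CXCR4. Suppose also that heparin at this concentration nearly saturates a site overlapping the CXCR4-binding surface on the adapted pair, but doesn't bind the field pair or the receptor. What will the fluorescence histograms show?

Phycoerythrin fluorescence here reports how much Fc fusion remains on each cell after washing. Under the stated assumptions, all of that specific signal depends on CXCR4. Without heparin, each protein should therefore shift the population to the right of the Fc-only control, although the shifts may differ with affinity and the proportion of properly folded protein.

One concern is whether heparin is in sufficient excess and stays bound once cells are added. In an illustrative 100 µl reaction, there would be 2 µg of heparin against 0.1 µg of glycoprotein, a molar excess of very roughly a few hundredfold. Near saturation is already assumed, and heparin remains present during the cell incubation. CXCR4 could capture some protein as heparin dissociates, particularly because Fc fusions are bivalent, but this is more likely to leave a small residual shift than to restore full binding.

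Another possibility is that the Fc tag shapes the heparin response. To change the prediction, it would have to alter the overlap between the binding sites or allow heparin to obstruct detection. The overlap is given for these proteins, all four carry the tag in the same position, and free heparin is washed away before staining. Tag position could matter when extrapolating to native envelope trimers, but it gives no reason to expect a different pattern here.

With heparin, the histograms for the two culture-adapted proteins should move strongly left, ending at or slightly above Fc-only background. Each should move as a whole population, assuming reasonably uniform CXCR4 expression. The histograms for the two field proteins should remain positive and essentially overlap their untreated counterparts. The selective loss of signal would reflect heparin masking the CXCR4-binding surface, and would not imply attachment through cellular heparan sulfate.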